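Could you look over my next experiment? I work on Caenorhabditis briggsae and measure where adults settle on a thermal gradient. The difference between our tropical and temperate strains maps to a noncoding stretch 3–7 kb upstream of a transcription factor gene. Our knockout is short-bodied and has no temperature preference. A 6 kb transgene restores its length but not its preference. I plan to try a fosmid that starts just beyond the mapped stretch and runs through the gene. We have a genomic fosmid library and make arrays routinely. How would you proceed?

I would supply much more of the locus in the first injection. A variant outside the gene, together with a small transgene that corrects only one defect, suggests long-range control. Your cross located a difference between two strains, but it could not locate regulatory DNA that works equally in both. Such DNA could lie well beyond your interval or far downstream, and your proposed clone could then fail even though you have the right gene.

1. Establish that a second, independent allele abolishes preference, and run complementation tests. You will need that confidence if rescue proves difficult.
2. Pick overlapping fosmids that jointly provide around 25–40 kb on either side of the gene. Expect to need two or three, which can join by recombination in the array. Be generous downstream even though your variant is upstream. If the mapped stretch falls within another gene, take in all of that gene.
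3. Inject them together into the knockout, starting at about 10 ng/µL apiece, with a fluorescent marker.
4. At the same time, set up each fosmid by itself, your 6 kb transgene and a marker-only control. The last tells you whether the marker changes gradient behavior.
5. Run at least three assays on each of at least three independent lines per mixture. Record length and preference separately, since normal length does not show that the relevant neurons express the gene.
6. Should only the full set restore preference, remove DNA from one end at a time to find the boundaries. Repeat the full set with the transcription factor disrupted, which should abolish rescue.
7. Should no mixture work, add flanking clones or make arrays with complex genomic carrier DNA before abandoning the gene.

Treat the distances as a starting guess. They come from one C. elegans locus, were not shown to be minimal, and may help by preventing silencing as well as by supplying enhancers. Your single-clone controls and trimming will show what applies in C. briggsae.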